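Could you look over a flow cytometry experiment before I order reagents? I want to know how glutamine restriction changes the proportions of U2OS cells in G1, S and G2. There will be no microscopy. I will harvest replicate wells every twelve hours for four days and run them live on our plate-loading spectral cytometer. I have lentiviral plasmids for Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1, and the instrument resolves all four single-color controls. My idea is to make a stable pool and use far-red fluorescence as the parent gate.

Your most useful change comes before packaging: take H1-Maroon1 out. Expressed stably from lentivirus, it can hinder U2OS growth, so your far-red gate could select cells that cycle abnormally even in full medium. That matters as much on a cytometer as under a microscope. The histone is there to show chromosome condensation, which your instrument cannot see, and the remaining reporters resolve the phases you want.

1. Verify the EcoRI sites on your SLBP plasmid map, cut out the fusion, gel-purify and religate the backbone, and sequence across the join.

2. Since you now lack a constant color, put SV40-driven resistance cassettes into the MluI sites. Use neomycin resistance for SLBP and hygromycin resistance for Geminin/Cdt1.

3. Make the two viruses separately and apply both. Select for four to seven days at around 200 µg/mL G418 and 150 µg/mL hygromycin, guided by your kill curves.

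4. Let an asynchronous flask grow for at least 48 hours after splitting. Display Geminin against SLBP with Cdt1 as the color scale, and sort along the cycling path. It runs from G1 (low Geminin, moderate SLBP, modest Cdt1) through S (intermediate Geminin) to G2 (highest Geminin, with SLBP dropping toward mitosis).

5. Leave behind the Geminin-low events with the most Cdt1 and SLBP, which are frequently quiescent or senescent. Stain a sister culture to find where Ki67 falls and p21 rises. During the experiment, report this region separately so that cycle exit is not counted as ordinary G1.

6. Bank early vials, and return to a freshly thawed, re-sorted one within a month.

7. Run a four-day pilot, gating on live singlets. Check phase fractions against a DNA stain and cell counts against parental U2OS.

Support for the histone effect is narrow, and its size is uncertain. If you want to measure it yourself, grow matched pools with and without the fusion.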